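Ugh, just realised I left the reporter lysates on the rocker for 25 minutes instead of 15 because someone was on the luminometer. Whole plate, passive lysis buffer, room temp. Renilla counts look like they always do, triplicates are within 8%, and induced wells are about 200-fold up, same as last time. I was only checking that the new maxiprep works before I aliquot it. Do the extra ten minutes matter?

No, the extra ten minutes don't matter. Firefly and Renilla luciferases are both stable in passive lysis buffer for several hours at room temperature, and the 15 minutes is just to get the cells properly lysed. Every well had the same treatment, too.

With normal Renilla counts, tight triplicates and the same 200-fold induction as last time, your maxiprep works. Go ahead and aliquot it.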